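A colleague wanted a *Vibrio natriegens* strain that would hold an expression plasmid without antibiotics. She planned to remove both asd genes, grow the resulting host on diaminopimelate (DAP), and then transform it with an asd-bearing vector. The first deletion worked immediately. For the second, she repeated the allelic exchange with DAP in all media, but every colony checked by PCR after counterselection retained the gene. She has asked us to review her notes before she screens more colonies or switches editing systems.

Put a working asd gene into the cells on a plasmid first, and only then delete the remaining chromosomal copy. Her schedule requires the double mutant to live on added DAP. That works in *E. coli*, but it does not appear to work in *V. natriegens*, possibly because too little DAP enters the cell to support wall synthesis. Her first deletion was easy because the other isozyme kept making DAP. More screening, richer plates or another editing system are unlikely to recover a cell that cannot grow.

She should proceed as follows.

1. Confirm which of the two asd genes remains in her single mutant.
2. Introduce constitutively expressed asd on the expression plasmid or a curable helper. Its origin and temporary marker must be compatible with the editing plasmid. Leave out the deletion's homology arms and any guide target. If asd2 is being removed, asd1 is a good choice because it supports growth alone.
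3. Repeat the deletion on ordinary salt-supplemented medium, selecting for both plasmids until the editing vector is counterselected. DAP should be unnecessary.
4. Edit an empty-vector strain alongside it on DAP medium. Deletions arising only with complementation would implicate failed rescue rather than her technique.
5. Use PCR from outside the arms and sequencing to establish that neither chromosomal copy remains. Correct clones will not be DAP dependent.
6. Confirm loss of the editing vector, withdraw antibiotics and measure retention over as many generations as a production run takes. If she used a helper, its replacement must go in before it is cured.

This advice rests on failed constructions in one strain background. Poor uptake is an unmeasured explanation, and complementing first is standard essential-gene practice rather than a proven fix for this deletion, so the parallel control is worth her time.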